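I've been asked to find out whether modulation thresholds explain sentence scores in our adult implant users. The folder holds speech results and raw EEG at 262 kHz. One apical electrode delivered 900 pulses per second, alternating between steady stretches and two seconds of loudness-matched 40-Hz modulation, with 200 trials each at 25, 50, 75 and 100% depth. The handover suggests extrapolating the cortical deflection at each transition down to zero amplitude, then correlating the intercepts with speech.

Three of the four depths are below full modulation, where the cortical change response usually disappears in implant users despite continued encoding. I would often be fitting one real point and three noise values, then correlating speech with inflated or undefined intercepts. The modulated stretches offer something better, since a 40-Hz steady-state response requires locking to the envelope and often survives at shallower depths.

The implant also puts energy at 40 Hz, so I need to clean first. Our sampling should be fast enough to keep pulse artifacts separate. I'll take the opposite mastoid referenced to Cz and, before any filtering, draw a straight line from 100 µs before each pulse onset to 900 µs after.

Significance won't tell me whether the remainder is neural. Everyone must return for five minutes each of full-depth modulation at 34, 37, 40 and 43 Hz. I'll regress unwrapped phase lag in degrees on frequency and divide the slope by 360 to get seconds. I want 30–50 ms, whereas artifact gives nearly zero. Phase should also agree across depths without sticking at 0° or 180°. Anyone contaminated goes down as unmeasurable.

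Next I'll cut the two-second segments on whole cycles, drop the 5% with the largest peak-to-peak amplitudes, and take each remaining complex Fourier coefficient at 40 Hz. With m and S as the mean and covariance of the real and imaginary parts across N segments, T² = N·mᵀS⁻¹m. I'll test F = (N−2)T²/[2(N−1)] on 2 and N−2 degrees of freedom at p < 0.05, and compare random halves.

I'll list each person's shallowest significant depth with the noise, SD/√N, flagging failures at deeper modulations. Amplitude grows too little to extrapolate. These values enter the speech analysis as upper bounds on encoding threshold. Whether they track perception is unvalidated, so I'll request behavioral thresholds too.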